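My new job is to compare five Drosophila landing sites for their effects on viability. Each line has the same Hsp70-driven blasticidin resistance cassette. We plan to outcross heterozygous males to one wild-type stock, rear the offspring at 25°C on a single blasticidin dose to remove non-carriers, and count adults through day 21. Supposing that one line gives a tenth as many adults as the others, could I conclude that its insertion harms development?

I would be comparing locations through a filter that may itself depend on location. The filter is a gene running on the residual activity of an uninduced promoter. That activity can differ from one stretch of chromosome to another, so identical constructs need not clear the same threshold.

Here the threshold is surviving blasticidin. Hsp70-driven resistance to this drug is adequate without heat at one site and requires heat shock at another, probably owing to lower expression. A sparse line could thus be perfectly healthy and merely underprotected. I might reject a useful landing site as harmful, and the planned counts could not expose my mistake.

I need to calibrate induction and dose for every site. Each cross, and the wild-type stock alone, will go on vehicle and a blasticidin series, with four vials per condition. One set stays at 25°C. The other gets 30 minutes at 37°C on days 1, 3, 5 and 7 after setup. I'll divide drug counts by vehicle counts from the same heat treatment, looking for about 50% at a dose that kills all non-carriers. If heat lifts the sparse line to that level, inadequate resistance explains its deficit. To claim developmental harm, I would need PCR to show carriers missing from the unheated, drug-free vials too.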